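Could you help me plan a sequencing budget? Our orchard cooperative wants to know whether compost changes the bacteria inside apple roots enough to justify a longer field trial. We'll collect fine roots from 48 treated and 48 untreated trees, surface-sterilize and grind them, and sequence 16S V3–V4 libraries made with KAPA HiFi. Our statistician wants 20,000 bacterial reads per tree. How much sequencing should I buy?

Don't buy 96 times 20,000 reads yet. Roots contain plastids and mitochondria, whose rRNA genes also amplify with standard primers, so your budget depends on the bacterial share. In grapevine galls, the host takes nearly everything, and a reverse primer with a terminal chloroplast mismatch removes almost all the chloroplast reads. That is the first thing to try in apple, although it needs confirming there and labs report mixed results.

1. **Choose the primer.** Align your primers to apple's plastid and mitochondrial small-subunit rRNA genes. Replace 785R with a primer ending on a base conserved in bacteria but different in the plastid. Expect mitochondria to keep amplifying if they match it.

2. **Protect it from the outset.** KAPA HiFi edits 3′ mismatches, which can restore host amplification. Order one phosphorothioate bond between the final two bases, or change to non-proofreading Taq. Both precautions work on other templates, though their value for plastids is not established.

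3. **Check coverage.** Search SILVA with up to five mismatches allowed, but none in the last five bases. The grapevine design is predicted to lose almost all Cyanobacteria and a notable share of Chloroflexi, Planctomycetes and Synergistetes. Keep standard primers if those are your targets.

4. **Buy a pilot.** Sequence about three root extracts and a blank with both pairs, using one polymerase and one program suited to it. Count plastid, mitochondrial and bacterial reads separately.

5. **Deal with what remains.** If plastid reads persist, recheck the mismatch, protection and enzyme. If either organelle still limits depth, try a C3-spacer blocking primer against it, at or above the 16S primer concentration. Blockers vary in effectiveness.

6. **Place the order.** Once plastid reads are nearly gone, adopt the new primer and divide 20,000 by the lowest pilot bacterial fraction. If that were 0.25, you would need 80,000 reads per tree, so you would order about 7.7 million plus your usual allowance for quality filtering.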